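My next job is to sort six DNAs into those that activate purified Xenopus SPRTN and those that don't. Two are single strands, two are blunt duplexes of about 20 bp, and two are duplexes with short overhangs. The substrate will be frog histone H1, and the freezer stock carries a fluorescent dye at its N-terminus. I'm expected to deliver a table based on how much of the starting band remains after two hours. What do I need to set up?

A rushed table could list a working DNA as inactive. SPRTN activated by short blunt duplexes can take just 2 kDa or so off labelled H1's C-terminal end. If the frog enzyme does that, my N-terminal dye stays on the large remainder, which might run with uncut histone. Nobody has demonstrated that mistake, so I'll compare readouts before committing to one.

I need H1 with Cy5 on an added C-terminal cysteine, cleared of free dye, so that a clipped tip would carry its own signal. I'll purify the annealed duplexes to keep stray single strands out. Then I'll digest both labelled histones side by side with no DNA, a blunt duplex or an overhang duplex, including inactive-enzyme controls.

I'll try Tris-Tricine gels, stop before the front runs off, and scan entire lanes unstained. Even the smallest product counts if it builds up above the controls.

If the freezer stock reveals the blunt duplex working, I'll keep it. If only the C-terminal dye does, I'll use that for all six DNAs. If even the overhang gives nothing, I'll troubleshoot enzyme and gel before filling in the table.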